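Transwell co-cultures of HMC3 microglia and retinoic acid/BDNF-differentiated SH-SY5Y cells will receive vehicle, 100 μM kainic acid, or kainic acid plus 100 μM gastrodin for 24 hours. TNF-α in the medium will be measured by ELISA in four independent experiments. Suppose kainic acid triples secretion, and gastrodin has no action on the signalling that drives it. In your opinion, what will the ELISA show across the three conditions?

The TNF-α concentration in the medium depends on how much each cell secretes, how many cells are secreting, and how faithfully the assay detects it. With the driving signalling unaffected, gastrodin could lower the reading mainly through cell loss or assay interference.

Toxicity deserves consideration because fewer viable microglia would release less cytokine, imitating an anti-inflammatory action. To bring a threefold signal down to twofold, however, gastrodin would have to remove roughly a third of the secreting capacity early in the incubation, or more if cells died late, since TNF-α already released would largely remain. Gastrodin is a very polar phenolic glucoside with low cytotoxicity, and 100 μM is within the range that cultured cells generally tolerate for a day. It is water-soluble, so it needs no troublesome solvent, and it adds negligible osmolarity. Killing on the required scale is unlikely, and nothing described suggests that kainic acid would sensitise the cells to it.

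Interference with the ELISA is also conceivable, since some phenolic compounds disturb peroxidase reactions. In gastrodin, though, the phenolic oxygen is tied up in the glycosidic bond, leaving little reducing activity. A sandwich assay also washes the sample away before the enzyme and substrate are added, and there is no particular reason for this small molecule to block antibody capture. Any effect should be well within ordinary assay variation.

The ELISA should therefore show baseline TNF-α with vehicle, about three times baseline with kainic acid, and about three times baseline with kainic acid plus gastrodin. Provided the readings lie within the standard curve, the expected pattern is approximately 1:3:3, with the two kainic acid conditions differing only by experimental scatter.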